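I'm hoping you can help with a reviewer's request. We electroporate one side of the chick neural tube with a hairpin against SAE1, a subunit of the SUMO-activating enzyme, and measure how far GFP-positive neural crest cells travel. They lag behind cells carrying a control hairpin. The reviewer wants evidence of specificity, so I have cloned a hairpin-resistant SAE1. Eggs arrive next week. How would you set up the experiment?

Before the eggs arrive, get an expression plasmid for UBA2, the catalytic partner of SAE1. Your most important group will receive both subunits. Added SAE1 is useful only if it assembles, and the cells may have little UBA2 available even though your hairpin does not target it. SAE1 alone could give you a failed rescue that the reviewer would mistake for an off-target effect.

Start in cultured cells. Express SAE1 with and without UBA2, and blot the whole lysate and the cleared supernatant. If SAE1 aggregates alone, or more stays soluble with UBA2, take that as a warning of partner dependence.

Then electroporate these groups, balancing total DNA with empty vector.

| Hairpin | Added construct | Purpose |
|---|---|---|
| Control | Empty vector | Normal migration |
| SAE1 | Empty vector | Size of the defect |
| SAE1 | Resistant SAE1 | Single-subunit rescue |
| SAE1 | UBA2 | Effect of the partner |
| SAE1 | Both | Rescue by the complex |
| Control | UBA2 | Overexpression check |
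| Control | Both | Overexpression check |

Use the same promoter for both cDNAs so that they appear together in crest cells. Hold UBA2 constant, raise SAE1 in small increments, and settle on the least that rescues completely. Fix embryos at the stage when you first saw a clear lag, since slow cells may eventually arrive.

Test each rescue against both of the first two rows. If the pair restores migration and neither subunit does separately, you have good support for specificity. Strengthen it by checking that UBA2 knockdown also slows the cells. If you want to claim that catalysis is required, repeat the paired rescue with inactive UBA2. Leave any SAE1 mutants until the wild type works, then test them with UBA2 at matched protein levels and assay their solubility and activity separately.

I am extrapolating from a different enzyme in mouse cortex, so SAE1 may turn out to rescue unaided. The third row will tell you.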